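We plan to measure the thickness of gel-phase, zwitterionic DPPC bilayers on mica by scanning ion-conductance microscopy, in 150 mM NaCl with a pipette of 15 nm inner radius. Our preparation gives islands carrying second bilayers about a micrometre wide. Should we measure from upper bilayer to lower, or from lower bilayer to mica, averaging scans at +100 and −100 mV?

Resolution is no obstacle, since even your upper terraces dwarf the pipette. What matters is that your second option compares surfaces differing in more than height.

When a reading also responds to an incidental trait, differences in that trait get credited to the intended property. Evolving populations, for instance, look less alike when fleeting mutations swell their gene lists, even if their lasting changes are equally shared.

Your incidental trait is charge, which alters how far above a surface the pipette stops. That gap is wider on average over near-neutral DPPC than over negative mica, so a 5 nm bilayer would look nearly 9 nm thick.

Averaging the polarities cannot cancel this, because the gap peaks near zero charge and shrinks for either sign. Take the upper-to-lower step, where identical charges give identical gaps. Scan at both biases, waiting 2–5 minutes after switching, then level, align and subtract. The difference image maps charge almost linearly, so the upper terraces should vanish from it. Report their step as the thickness.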